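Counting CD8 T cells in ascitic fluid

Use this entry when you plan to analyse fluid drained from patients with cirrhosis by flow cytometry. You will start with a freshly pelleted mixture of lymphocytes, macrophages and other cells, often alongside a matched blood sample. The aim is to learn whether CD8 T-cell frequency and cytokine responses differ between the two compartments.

Events staining for both CD3 and CD14 arise when a T cell sticks to a myeloid cell, and also when a single T cell carries CD14 itself. CD8 T cells of the second kind occur in cirrhotic ascites but are rare in blood, so dumping CD14 skews the comparison.

1. Stain CD14 in an unshared channel for both samples, because pooled signals cannot be separated later.
2. Keep TLR2, TLR4, CD36 and HLA-DR out of the dump, since they are enriched on these T cells.
3. Block Fc receptors to limit nonspecific binding, and gate tightly on live, lymphocyte-sized singlets to remove cell pairs.
4. Take CD45+CD3+CD8+ cells without CD4, CD19 or CD56, then view CD14 against a fluorescence-minus-one control to locate the boundary.
5. Analyse a few fluids with and without the positive cells, because labs' results on their abundance differ. Compare cytokines as well as frequency, since the stronger production seen in liver is not established for ascites.
6. Enter both CD14-positive and CD14-negative single CD8 T cells in each patient's count.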